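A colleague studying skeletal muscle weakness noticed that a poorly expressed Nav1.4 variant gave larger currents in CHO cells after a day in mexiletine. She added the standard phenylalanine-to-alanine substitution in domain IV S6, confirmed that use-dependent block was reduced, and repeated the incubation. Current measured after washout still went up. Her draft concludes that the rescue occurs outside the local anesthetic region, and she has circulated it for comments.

The conclusion goes beyond what this mutant can show. Reduced use-dependent block confirms that she disrupted the acute interaction, but the same drug may rely on another residue when it acts over many hours. In Nav1.5, mexiletine still enhances F1760A current, whereas Y1767A eliminates the enhancement. Her observation fits that pattern.

She should locate the Nav1.4 equivalent of Y1767 by alignment and substitute alanine in her variant background. Each transfection of the parent variant and both double mutants should then be shared between vehicle and mexiletine for 24 hours. After washout, she should measure peak current density from a voltage giving full availability, calculate treated-to-vehicle ratios, and test whether treatment interacts with construct, with cells nested in transfections.

If only the tyrosine substitution removes the rescue, the region is probably involved after all. She must also check baseline current and gating, because a badly folded double mutant might fail to respond for other reasons. The Nav1.5 evidence is thin and may not transfer, so for now the draft should say only that the phenylalanine is dispensable.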